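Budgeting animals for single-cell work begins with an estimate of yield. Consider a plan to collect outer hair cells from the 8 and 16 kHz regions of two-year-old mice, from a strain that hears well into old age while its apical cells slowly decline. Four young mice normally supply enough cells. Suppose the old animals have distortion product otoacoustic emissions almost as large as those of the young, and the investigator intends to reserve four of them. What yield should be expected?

The yield may be far below the young figure, and the recordings cannot predict it. In old MSM/Ms males, emissions at these frequencies can stay nearly youthful with roughly half to three quarters of the outer hair cells absent from the nominally matching places. Why they persist is unknown. Another strain can have a shortfall of a different size or location, so it must be measured.

Fix cochleae from a few old mice and from two-month-old mice of the same strain. Label them with anti-myosin VI at 5 μg/mL and phalloidin at 4 units/mL. Count outer hair cells, separately from inner ones, over 100 μm at each place to be harvested. Positions 1.0 and 2.0 mm from the apex correspond nominally to 8 and 16 kHz. Divide the old count by the young mean at each place to obtain the surviving fraction.

The number of old mice needed is about four divided by that fraction, assuming that old cells are recovered equally well. A fraction of one half calls for eight mice, and one quarter calls for sixteen. Reserve the animals once the counts are in.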